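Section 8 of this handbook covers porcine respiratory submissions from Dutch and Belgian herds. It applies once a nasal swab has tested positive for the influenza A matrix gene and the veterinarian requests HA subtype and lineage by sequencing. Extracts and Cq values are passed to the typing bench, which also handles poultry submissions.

Reporting "insufficient virus" after universal HA PCR would often be wrong. Avian-validated primers can miss most pig swabs, including strong positives.

1. Align each circulating swine lineage separately, because mismatch is the probable cause.
2. Design one closely matching cleavage-site pair per lineage, spanning 180–230 bases, because one degenerate pair may fit them unevenly.
3. Pool at 0.2 µM per primer, amplify and sequence, so that one reaction covers them all.
4. Verify recovery with controls from every lineage, because supporting evidence is sparse.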